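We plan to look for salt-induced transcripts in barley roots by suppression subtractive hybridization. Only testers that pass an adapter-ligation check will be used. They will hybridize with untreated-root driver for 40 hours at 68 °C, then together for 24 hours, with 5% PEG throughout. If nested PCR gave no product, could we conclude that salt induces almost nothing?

Failed ligation is the usual suspect for a blank lane, but your check excludes it.

I would look at the 40 hours, a forceful setting with no gentler one beside it. A step driven past its optimum can use up something that the final product needs. Adding too much of a short diamine crosslinker makes certain polymers soften at lower temperatures, probably because linkers curl into rings that occupy attachment sites without joining chains.

What you would use up is single-stranded tester. The second hybridization needs it to build hybrids with both adapters, the only ones that amplify exponentially. With mammalian cDNA at constant PEG, a first step beyond roughly 18 hours can leave no library even when real differences exist. I suspect the same for barley, though the time limit may differ. You could therefore dismiss a real salt response.

The long first step is worthwhile only with a more strongly driven second one. Spike the tester with a transcript absent from the driver, and compare 8-hour and 40-hour first steps. After combining each pair without denaturing, leave half at 5% PEG and bring half to 15%, then hybridize for 24 hours. If annealing has stalled, the extra PEG should restore the 40-hour product. Interpret only a library that amplifies and shows enrichment of the spike by qPCR.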